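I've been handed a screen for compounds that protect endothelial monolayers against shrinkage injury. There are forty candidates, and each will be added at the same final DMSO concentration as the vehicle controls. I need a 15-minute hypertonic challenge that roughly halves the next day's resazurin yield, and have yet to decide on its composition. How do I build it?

Solvent effects would be the usual objection, but DMSO is equal throughout, so it can't account for differences between compounds and controls.

What bothers me is that I'll name an injury after one property of the treatment that causes it. A screen rewards anything that counters any part of the treatment, intended or otherwise. If my solute does damage beyond shrinking cells, I'll pick too weak an osmolality, and may collect hits that have nothing to do with volume.

I can't assume that sugar avoids this. Sucrose can cost endothelial monolayers more yield than NaCl at matching nominal osmolality, although the reason is uncertain and reports conflict. So I'll check first, with paired sucrose and NaCl series from 500 to 4000 mOsm/kg in one buffer. If the curves coincide, I'll take their common halfway point. If they diverge after I've verified the osmolalities, I'll require hits to protect in both solutes, and describe as safe only the range that both leave unharmed.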